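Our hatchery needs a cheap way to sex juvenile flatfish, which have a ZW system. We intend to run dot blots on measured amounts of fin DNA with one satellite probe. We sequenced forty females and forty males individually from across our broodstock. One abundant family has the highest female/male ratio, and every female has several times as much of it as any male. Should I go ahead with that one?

Most people would try the top-ranked family, and here that is right. Ratios mislead when you choose chromosome markers from a few animals, because autosomal variation can imitate sex linkage and totals conceal local differences between Z and W. Your blot measures total abundance, just as the reads do, and that total already separates the sexes across your broodstock.

Label that family, blot equal DNA amounts with a loading control, and set a threshold using known males and females. Confirm it on additional adults, then sex the juveniles.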